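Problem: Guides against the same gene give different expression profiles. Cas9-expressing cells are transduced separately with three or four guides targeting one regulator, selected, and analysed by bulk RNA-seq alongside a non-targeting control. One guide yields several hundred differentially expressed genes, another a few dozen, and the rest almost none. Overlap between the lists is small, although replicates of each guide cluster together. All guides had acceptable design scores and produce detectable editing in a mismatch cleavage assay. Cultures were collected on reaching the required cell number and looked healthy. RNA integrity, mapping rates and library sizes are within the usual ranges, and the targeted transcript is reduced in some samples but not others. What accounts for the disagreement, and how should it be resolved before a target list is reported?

The likeliest explanation is unequal knockout, compounded by different harvest times. Mismatch assays do not measure functional loss, and growing to a fixed cell number lets cells retaining function take over or knockouts adapt, which can erase a response within about a week. Alternatively, the strongest guide may have off-target effects. Transcript abundance cannot decide this, because frameshifted messages can escape decay.

Quantify protein and sequence amplicons from the harvested cultures, then correlate fold changes between guides. Weaker versions of one signature, tracking protein loss, indicate unequal knockout. A unique signature despite equal loss and harvest time suggests an off-target effect, so check for p53 activation and predicted off-target cutting.

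Repeat with validated guides, a safe-locus cutting control and one harvest day, around day 4 after transduction, or day 2 for an essential gene. Not every response fades, so first check a few candidate targets by qPCR across days 2 to 7. Report genes supported by at least two effective guides, confirming key targets by guide-resistant cDNA rescue or CRISPRi.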